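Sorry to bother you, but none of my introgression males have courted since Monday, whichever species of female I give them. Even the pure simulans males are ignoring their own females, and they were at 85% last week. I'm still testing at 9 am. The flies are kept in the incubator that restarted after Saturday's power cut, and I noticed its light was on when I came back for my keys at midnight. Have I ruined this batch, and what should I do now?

You almost certainly haven't ruined them. The power cut probably reset the light timer, so 9 am is no longer their morning.

1. Reset the clock and light programme, and check that the light really goes off. Tell anyone sharing the incubator.
2. Check the temperature with a separate thermometer, as that may have reset too.
3. Give the flies three or four days on the correct cycle.
4. Test pure simulans pairs at 9 am, and resume once they're near 85%.

Exclude the trials since Saturday, and collect fresh virgins now in case this batch gets too old or was overheated. Spotting that light was a good catch.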